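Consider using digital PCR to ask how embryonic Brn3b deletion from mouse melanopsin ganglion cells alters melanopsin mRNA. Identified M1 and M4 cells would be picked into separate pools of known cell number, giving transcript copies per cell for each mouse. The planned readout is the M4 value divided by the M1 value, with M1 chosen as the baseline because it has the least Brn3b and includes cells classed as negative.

Start with what generates each reading. Let a control M4 cell contain A copies and a control M1 cell contain B. Deletion multiplies these amounts by a and b, and the assay recovers a fraction r.

The control ratio is rA/rB = A/B. The knockout ratio is raA/rbB = (a/b)(A/B). Dividing the second by the first gives an apparent fold change of a/b.

This equals the true M4 change only when b = 1. In this knockout, however, melanopsin mRNA rises in M1 as well as M4, so b exceeds 1. The ratio therefore understates the M4 increase and erases it entirely if a = b. It also discards the M1 response. Even the nominally negative M1 cells that supply the circadian clock make an unsafe baseline, since the deletion shrinks them.

To recover both unknowns, each subtype needs its own comparison across genotypes. Pick equal numbers of cells from matched retinal positions and process all pools together to keep r comparable. With mice as replicates, report a = knockout M4/control M4 and b = knockout M1/control M1 as separate results.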